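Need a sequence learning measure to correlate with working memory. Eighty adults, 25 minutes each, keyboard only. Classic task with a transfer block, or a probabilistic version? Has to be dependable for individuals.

Go probabilistic. Likely and unlikely trials are interleaved, so the score is less affected by fatigue and explicit knowledge than a single transfer block.

I'd use four keys and a second-order sequence with 85% likely targets, running about 1,500 trials in fifteen blocks with short breaks. Give everyone the same trial order. Score unlikely minus likely log reaction time on correct trials, omitting the first block.

Even this may not be dependable for individuals, as split-half reliability is often moderate and retest reliability frequently below 0.5. Pilot it, report split-half reliability, and estimate the correlation in a trial-level hierarchical model. Eighty people gives 80% power only for observed correlations around 0.3, so a null will say little.

If deliberate learning is your interest, choose the classic task with several transfer probes. Keep each to about two sequence repetitions, since longer probes can mix what people learned with how quickly they adapt to the change.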